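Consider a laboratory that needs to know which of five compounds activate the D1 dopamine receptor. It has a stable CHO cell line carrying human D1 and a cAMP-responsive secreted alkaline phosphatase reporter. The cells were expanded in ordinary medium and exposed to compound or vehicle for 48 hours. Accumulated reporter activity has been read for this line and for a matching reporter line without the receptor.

Subtract each line's vehicle mean from its treated wells, and look for increases that require D1.

That comparison can mislead when the host makes the ligand. PC12-derived cells expressing D1 extend neurites unprompted, even after stable selection, apparently in response to their own dopamine. They need an antagonist during growth and plating, followed by washout and testing under reserpine to deplete dopamine. CHO cells, however, do not synthesize and store dopamine, so neither drug is called for. Ordinary culture was appropriate, and the readings can be analyzed as they stand.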